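Procedures that cut or copy molecules can generate unexpected forms when they meet an unusual structure. Enzymatic digestion of transfer RNA converts part of some heavily modified uridines into an unidentified heavier product, probably during cleavage. An analyst measuring only the expected form finds too little.

In PCR tests of plant bZIP60 splicing, wholly unspliced template gives a small peak at the spliced size, probably from miscopying a double hairpin. In both cases, an apparent side product of the method distorts the picture of the sample.

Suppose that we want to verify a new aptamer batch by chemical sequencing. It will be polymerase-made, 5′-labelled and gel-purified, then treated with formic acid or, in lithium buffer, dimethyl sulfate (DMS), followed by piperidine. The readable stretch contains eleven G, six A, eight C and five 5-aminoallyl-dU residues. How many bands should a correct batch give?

Any prediction borrows rules from ordinary material, and an atypical unit can add products outside those rules. Aminoallyl-dU is our counterpart of the modified uridines and the hairpin. Expecting 17 ladder bands and 11 DMS bands, we would mistake the surplus for misincorporated guanines and discard a good batch. This residue is cleaved in both reactions, although the mechanism is unknown.

1. Expect 22 ladder bands, from A, G and aminoallyl-dU.
2. Expect 16 DMS bands, from G and aminoallyl-dU, without assuming equal intensities.
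3. Align on a distinctive cluster, and check for gaps at C.
4. If uncertain, sequence a thymine version, which should lack the five additional bands.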